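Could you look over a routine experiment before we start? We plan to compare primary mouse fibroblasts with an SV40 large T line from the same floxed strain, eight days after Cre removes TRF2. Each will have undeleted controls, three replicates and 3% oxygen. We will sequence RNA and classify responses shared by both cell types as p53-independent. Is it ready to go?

The sorting rule needs work, because it uses an inhibited system as its zero while driving that system hard. Inhibition usually leaves something behind, and a large input can make the remainder matter. In engineered bacteria, for instance, T7 promoters leak despite saturating repressor, and leak more as polymerase increases, possibly because it gains brief access after DNA replication.

Your repressor is large T, and your input is continuous signalling from many exposed chromosome ends. The supposed zero will read high. Genuine p53 targets can then rise in both cell types, and your rule will classify them as independent of p53.

Immortalization with large T does not make fibroblasts p53-null. After sustained TRF2 loss they still induce p53 targets and cease dividing, probably because enough p53 becomes active. Expect Cdkn1a to be clearly up in the immortalized arm. Check Mdm2 and Gdf15 too, since Cdkn1a has other regulators, and test for Hallmark p53 enrichment against undeleted controls. For the classification you want, add a verified Trp53-null derivative with its own controls, and reserve "p53-independent" for responses that persist there.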